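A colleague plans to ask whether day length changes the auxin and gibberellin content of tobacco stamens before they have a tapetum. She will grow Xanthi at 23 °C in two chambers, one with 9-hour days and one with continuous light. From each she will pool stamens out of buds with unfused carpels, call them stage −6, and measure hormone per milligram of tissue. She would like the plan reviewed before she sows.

Each hormone value comes from many buds, so it reflects whatever mixture of stages the sorting admits. In her short-day plants, the inner tapetum forms before the carpel tips fuse, and can do so about two days earlier. That pool is liable to include stage −5 anthers. The same overlap hasn't been established in continuous light, so an apparent lighting effect could be a difference in stage.

Above all, she should score the two organs separately. From each chamber, she should section about ten buds from several plants, spanning pistils of roughly 0.5–1.5 mm and including several nearly closed ones. Each needs three entries: fusion, inner tapetum and outer tapetum. A surface cast made before sectioning is worthwhile, as slender evidence suggests that tips can appear sealed before the tissues unite. Carpels will serve in a chamber where tapetum appears only with fusion. One unfused bud with an inner tapetum rules them out there, and she must then section an anther from every bud while keeping its remaining stamens frozen.

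She can order buds by pistil length or by age from the plastochron index. For age, daily corolla measurements on separate plants supply the interval between flowers at each cyme position. Each chamber needs its own calibration, because short days can roughly double or triple the time from early carpel primordia to meiosis. A useful scale puts the sectioned stages in order.

Is this certain to give matched pools? No. Neither scale is proven to identify inner tapetum onset, when pistils remain near 0.6 mm and age estimates overlap. Sections do show whether the layer is present, although one anther must stand for its neighbours.

She should go ahead, building the short-day pools from buds whose sections lack tapetum, and doing likewise in continuous light unless the carpel marker passes there.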